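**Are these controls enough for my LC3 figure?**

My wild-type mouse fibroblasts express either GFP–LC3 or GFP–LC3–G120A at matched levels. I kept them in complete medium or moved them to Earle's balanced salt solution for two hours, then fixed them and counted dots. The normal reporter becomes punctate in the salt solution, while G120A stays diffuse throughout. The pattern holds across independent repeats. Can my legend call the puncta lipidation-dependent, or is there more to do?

**Best answer**

Yes, you can call them that. Plot puncta per cell for all four groups, subtract each reporter's complete-medium value from its salt-solution value, and compare those increases using the independent repeats as your replicates.

There is a situation in which this comparison falls short. When an unfamiliar stimulus brings LC3 to membranes, G120A can remain diffuse in wild-type cells and yet be recruited in cells that cannot lipidate LC3. One possible reason is that the cell's own lipidated LC3 takes precedence over the mutant. For such a stimulus, you would test both reporters in ATG5 knockouts and their parental line before claiming a requirement.

Your treatment, though, is two hours in Earle's salts, which is ordinary starvation. It is well established that LC3 joins starvation-induced autophagosomes through lipidation, so your conclusion does not rest on the mutant alone. Here G120A is doing its usual job of showing that the dots are unlikely to be aggregates of overexpressed reporter. You do not need a knockout line for this figure, so go ahead with the legend.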